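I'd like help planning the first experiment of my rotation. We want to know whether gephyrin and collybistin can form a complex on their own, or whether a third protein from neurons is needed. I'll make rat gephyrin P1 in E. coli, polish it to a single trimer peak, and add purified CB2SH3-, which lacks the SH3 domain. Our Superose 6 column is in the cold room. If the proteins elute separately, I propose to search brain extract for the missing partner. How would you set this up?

A quick run would probably send you after a missing protein that you don't need. In lipid-free buffer, gephyrin trimers and CB2SH3- form no complex that the column can see. Yet the same collybistin does assemble with gephyrin's higher oligomers, which your polishing step would remove.

First, change what you collect. Keep the material at an apparent 1.2 MDa in one tube and the trimers, near 315 kDa, in another. The larger material may look like aggregate, but it is enzymatically active gephyrin.

Second, make four mixtures from that one preparation: each pool with collybistin, with and without lipid. Use 1.5 nmol of each protein in 90 µL. For lipid, use 1.5 nmol of Folch fraction I brain lipids in dodecyl maltoside (DDM) micelles. DDM by itself won't help.

Third, prepare each gephyrin pool alone and collybistin alone under both conditions. Folch moves collybistin's elution even without gephyrin, and you could mistake that for binding.

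Fourth, leave everything on ice for 30 minutes, then run it on Superose 6 at 4°C. Put 0.01% DDM in the running buffer for the lipid set.

Fifth, run the void fractions on a gel and look for both proteins. If a single-protein sample gives a similar void peak, deal with that aggregation first. Don't derive a mass or stoichiometry from the void position.

Expect the most complex from higher oligomers with Folch, and roughly equal amounts from lipid-free higher oligomers and trimers with Folch. A blank result for plain trimers still leaves room for binding too weak to survive the column.

If your own trimers happen to assemble in buffer, keep using them. Otherwise, work with higher oligomers and add Folch for yield. Once both proteins reach the void together with clean controls, conclude that no third protein is required for assembly and shelve the extract search.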